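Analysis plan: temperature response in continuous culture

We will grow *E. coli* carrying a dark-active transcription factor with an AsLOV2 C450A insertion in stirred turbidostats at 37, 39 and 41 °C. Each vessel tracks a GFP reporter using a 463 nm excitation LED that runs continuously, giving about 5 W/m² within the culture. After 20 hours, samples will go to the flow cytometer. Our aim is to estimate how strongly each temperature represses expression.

The primary estimate will come from vessels run with the LED off and room light excluded. Continuous monitoring would deliver 5 W/m² × 72,000 s = 360 kJ/m², enough to drive C450A hybrids into a lit-like off state despite the missing photoadduct. The 37 °C reference could then fall roughly tenfold or more, making a good thermal switch appear flat.

1. We will shield all primary vessels and log their liquid temperatures. Brief room light during final sampling is acceptable.
2. Cytometry already reports fluorescence per cell, so thermal repression will be the median at 37 °C in darkness divided by the median at each higher temperature in darkness.
3. Additional 37 °C vessels will keep the LED on. The dark median divided by their median will give light repression.
4. An insert-free factor will reveal nonspecific effects, including bleaching, and a factor-free strain will define background.

The dose threshold and the response to pulses are unknown. We will adopt intermittent monitoring only if output under that exact schedule matches output in darkness.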